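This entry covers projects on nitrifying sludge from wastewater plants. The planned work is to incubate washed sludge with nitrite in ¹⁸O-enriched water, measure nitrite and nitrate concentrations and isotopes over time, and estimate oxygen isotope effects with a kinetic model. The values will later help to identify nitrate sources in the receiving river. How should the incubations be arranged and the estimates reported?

Check that the estimates are independent of the water label before combining them. In dense cultures of the anammox bacterium Scalindua, fitted oxygen effects drift by several per mil with water δ¹⁸O. Sludge may or may not behave likewise, so check even if exchange is slow.

1. Prepare four waters, such as unlabelled, +26, +57 and +110‰, in triplicate. One water cannot reveal a dependence on the label, however well it is replicated.

2. Divide every sludge batch among all four. Otherwise, batch differences could pass for a water trend.

3. Fit each bottle separately, including nitrite–water oxygen exchange. An immediate pooled fit can conceal disagreement.

4. Calculate the nitrate term, E = ⅔ × oxidation effect + ⅓ × water-incorporation effect. Any oxidation drift feeds into it.

5. Plot E, each oxygen effect and any nitrogen effects against measured water δ¹⁸O. True effects do not vary with the label, so this exposes drift, although it does not repair it.

6. Compare oxygen with nitrogen. Drift in oxygen alone points towards a label-dependent error in either the model or the calibration. Drift in both suggests run differences or parameter trade-offs, without ruling out such an error.

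7. If there is drift, fix the biological exchange rate at one value for all waters, refit, and repeat over several values plausible for your sludge. This shows how sensitive the effects are to exchange. A rate that flattens a trend is not thereby a measured rate.

8. Pool only precise estimates that agree across waters and do not merely reproduce their priors. Uninformative fits can agree just because they share a prior. In every other case, report by water and carry the range as uncertainty.

9. Repeat the river calculation across that range. If one value is required, try the near-natural-water estimate first, without treating it as unbiased. Report a source attribution as firm only when it survives the whole range.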